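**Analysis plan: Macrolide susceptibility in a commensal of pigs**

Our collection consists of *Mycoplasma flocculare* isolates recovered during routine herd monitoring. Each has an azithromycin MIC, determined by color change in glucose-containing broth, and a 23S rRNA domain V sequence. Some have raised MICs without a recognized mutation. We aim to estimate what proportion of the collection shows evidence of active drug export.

**Inhibitor dose.** MICs will be paired with and without reserpine, provisionally at 5 µg/mL. We will not default to the conventional 20 µg/mL, which restricts growth of the close relative *M. hyopneumoniae*. Similar slowing here would delay acid formation and inflate our estimate. In that relative, 5 µg/mL can permit normal growth alongside MIC decreases of several hundredfold. This guidance has a limited basis and may not transfer between species.

**Qualification.** Cultures near 10⁶ CFU/mL will receive 0, 5, 10 or 20 µg/mL, with identical solvent and no azithromycin. We will adopt the highest concentration causing no color delay, extending the range downward if needed. Daily viable counts over four days must agree with controls for susceptible and resistant representatives.

**Validity.** Any isolate whose reserpine-only well trails its solvent-only well will be classed as uninterpretable pending retesting with less reserpine.

**Outcome.** We will report the proportion of interpretable isolates whose MIC reproducibly falls to one quarter or less, stratified by genotype. Positive results will not be assigned to a particular pump, and negative results will not establish that efflux is absent.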